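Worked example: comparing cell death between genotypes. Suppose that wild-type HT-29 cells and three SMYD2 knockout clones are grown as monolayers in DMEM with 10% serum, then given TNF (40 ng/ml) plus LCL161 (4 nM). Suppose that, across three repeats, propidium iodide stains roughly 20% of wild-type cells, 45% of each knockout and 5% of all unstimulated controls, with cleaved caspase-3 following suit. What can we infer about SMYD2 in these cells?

Subtracting the shared 5% background leaves about 15 percentage points of induced death in wild type and 40 in the knockouts, a roughly 2.7-fold difference. Neither response is near the ceiling, and agreement among three clones makes a clonal accident unlikely.

One question is whether the stimulus could run short. TNF at 40 ng/ml is roughly 0.8 nM trimer, ample for receptor signalling. LCL161 at 4 nM is a low dose and may deplete cIAPs only partly, but one millilitre supplies roughly ten million molecules per cell for 200,000 cells, far above plausible cIAP numbers. Modest differences in cell density should therefore not exhaust it, and a submaximal stimulus suits the detection of sensitisation.

Monolayers lack the hypoxia and three-dimensional contacts of tumours, which could alter sensitivity. However, both genotypes share that environment, so this limits extrapolation to tumours without explaining away the difference in these cells.

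The supported inference is that SMYD2 restrains death induced by TNF plus LCL161 in cultured HT-29 cells, while being dispensable for their baseline survival. The matching rise in cleaved caspase-3 indicates that apoptosis contributes to the extra death. The data do not identify a substrate or show that methyltransferase activity is required, which rescue with wild-type and catalytically inactive SMYD2 would test.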